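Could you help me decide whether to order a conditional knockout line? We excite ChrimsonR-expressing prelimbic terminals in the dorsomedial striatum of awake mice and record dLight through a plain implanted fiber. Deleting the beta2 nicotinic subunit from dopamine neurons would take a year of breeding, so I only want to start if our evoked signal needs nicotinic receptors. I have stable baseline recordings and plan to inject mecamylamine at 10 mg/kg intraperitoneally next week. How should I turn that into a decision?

Base the decision on mecamylamine delivered at the recording site. Your injection can leave terminal-evoked dopamine intact even when it depends on nicotinic receptors, so you could abandon a good project.

Add infusion access, or prepare new mice with optofluid cannulas, which pair a fiber with a drug channel. Record about 7.5 minutes of baseline, stimulating every 30 seconds. Pump in fresh, filtered mecamylamine, 2 µg/µL in sterile saline, at 0.06 µL/min for 10 minutes, then record again. Give each mouse saline on another day, counterbalancing the order.

Take peaks within two seconds of stimulation and calculate 100 × post-infusion peak / baseline peak. A substantial nicotinic contribution should cost you somewhat over half the signal, clearly more than saline does.

Before ordering, check that evoked acetylcholine survives the infusion, because this concentration may also block NMDA receptors. If it survives while dopamine falls, you have good grounds to breed the line, which can then test the subunit and cell type. These settings have had limited testing, so pilot them first.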